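A thin coat of host membrane can surround hepatitis E particles, even those expected to be bare. Antibodies against the protein shell can't get through it, so a serum that contains them tests negative.

Similarly, the wall of an insect gland can exclude a fat stain in one species while admitting it in relatives. The cavity looks empty until the gland is punctured. In both cases, an unnoticed covering produces the negative.

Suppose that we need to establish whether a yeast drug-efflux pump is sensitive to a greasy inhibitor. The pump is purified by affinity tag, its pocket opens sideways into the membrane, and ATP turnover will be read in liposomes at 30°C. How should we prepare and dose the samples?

Our inhibitor, like the antibody or stain, must negotiate a covering, here the bilayer. Poor entry would make a sensitive pump look indifferent. Puncturing liposomes wouldn't help, because the pocket would still be buried in lipid.

With a bacterial transporter, DMPC/DMPA can raise the required dose about thirtyfold over native-like POPE/POPG, possibly by hindering penetration. For yeast this is only a suspicion, to be tested as follows.

1. Reconstitute in a simple synthetic mixture and in yeast-like lipids, at equal lipid-to-protein ratios, and confirm activity in both.
2. Titrate each from 1 to at least 300 inhibitor molecules per pump, with a one-hour preincubation and separate solvent controls.
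3. Distrust inhibition seen only at the highest doses, which may damage the bilayer.
4. If the curves differ, continue in the lipids that respond to less compound.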